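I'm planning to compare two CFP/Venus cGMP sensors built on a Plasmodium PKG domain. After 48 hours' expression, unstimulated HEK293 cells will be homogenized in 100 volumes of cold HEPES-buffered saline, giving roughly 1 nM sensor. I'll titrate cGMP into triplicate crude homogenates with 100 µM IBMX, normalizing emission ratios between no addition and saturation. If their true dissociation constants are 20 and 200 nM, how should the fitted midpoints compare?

Let's follow the cGMP, starting with what the cells bring. Unstimulated HEK293 cells contain little, and homogenization dilutes it about a hundredfold. Even a generous 100 nM inside becomes 1 nM, occupying about 5% of the tighter sensor and shifting its midpoint similarly. Any cGMP carried on the sensor adds at most about another 1 nM and re-equilibrates after dilution. We would need around 2 µM in the cells to double that midpoint, which is implausible at rest.

Next we add cGMP, and some binds the sensor. At half-saturation, 1 nM sensor removes only about 0.5 nM, so added and free concentrations are nearly equal. Endogenous binding proteins are also heavily diluted.

Some cGMP could become GMP, since IBMX does not block every phosphodiesterase. However, these cells have modest cGMP-degrading activity, and dilution plus inhibitor should keep losses small in promptly read samples. Doubling a midpoint would require losing half the added nucleotide.

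We should therefore get midpoints near 20 and 200 nM, about tenfold apart, with the tighter sensor's curve on the left. Emission ratios can shift midpoints somewhat if the denominator channel changes substantially on binding, but similar sensors should largely share that shift. Titrating to roughly 20 µM will define both plateaus.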